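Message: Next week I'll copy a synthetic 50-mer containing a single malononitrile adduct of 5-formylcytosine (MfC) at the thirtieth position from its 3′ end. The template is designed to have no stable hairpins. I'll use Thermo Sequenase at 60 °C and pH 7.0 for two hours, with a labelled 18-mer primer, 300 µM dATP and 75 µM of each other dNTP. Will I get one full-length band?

Reply: Most people would worry about secondary structure, but your design and temperature make that unlikely.

What catches my eye is a lopsided substrate pool at a position where the enzyme has a choice. Concentration helps decide what gets added, but does nothing to ensure that the resulting pair is easy to build on.

Your fourfold excess of dATP will send most strands towards A at the adduct, at the expense of G. Expect conspicuous products around 30 nucleotides alongside whatever reaches 50, making MfC seem a worse obstacle than it need be.

MfC does read as T in conversion assays, but this enzyme at neutral pH pauses once it has inserted A, whereas G gives cleaner passage. Drop dATP to 37.5 µM and raise dGTP to 150 µM, keeping everything else. Some pausing may remain. If it is heavy, step dATP down again, comparing short with full-length product and backing off if dATP shortage creates new stops.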